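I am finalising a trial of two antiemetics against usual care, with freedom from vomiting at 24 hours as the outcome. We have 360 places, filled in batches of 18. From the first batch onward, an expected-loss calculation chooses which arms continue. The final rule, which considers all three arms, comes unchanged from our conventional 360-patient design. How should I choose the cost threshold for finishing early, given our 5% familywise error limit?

Leave that threshold until last. Dropping alone can breach your limit, despite the same 360 places and final rule. A likely but unproven explanation is that an antiemetic can leave recruitment looking excellent by chance, then win on that frozen estimate.

Check that your conventional design has some error to spare. Then simulate both drugs matching usual care, allowing dropping but always filling every place. Add 18 patients to the opening stage repeatedly until at most 5% of runs declare any winner. Confirm power, tune the threshold against both targets, and verify with new random seeds.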